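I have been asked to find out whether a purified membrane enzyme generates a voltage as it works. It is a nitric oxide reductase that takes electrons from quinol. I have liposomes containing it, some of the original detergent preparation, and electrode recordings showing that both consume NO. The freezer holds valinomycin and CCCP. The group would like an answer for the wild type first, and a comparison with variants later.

If turnover builds an opposing gradient, collapsing it should speed the enzyme up. So I need the respiratory control ratio, RCR = uncoupled rate / coupled rate.

My instinct is to add valinomycin and then CCCP. But valinomycin can inhibit this kind of enzyme directly. If it removed a third of the activity, a true ratio of 1.5 would read 1.0, and adding CCCP would not undo that. I cannot assume this happens in every homologue, so I must check mine.

That makes the detergent sample my first job, since it cannot hold a gradient. I will assay solvent, each ionophore and both together, with my working concentrations and donor, and calculate f = rate with ionophore / rate with solvent.

Then I will use a protonophore with f near 1, alone, on fresh liposomes. I will try about 10 µM CCCP, and FCCP would need its own check. Dividing an inhibited RCR by f is only a rough rescue, because compounds partition differently into micelles and membranes.

Where I read the slopes matters too. Above roughly 20 µM, NO may hold back the uncoupled rate in particular. I will run separate coupled and uncoupled traces to exhaustion, find the optimum, probably near 5–10 µM, and read both at that concentration.

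Could the donor create the gradient? I will try both menadione/dithiothreitol and phenazine methosulfate/ascorbate, and check that a cytochrome c-dependent NO reductase shows no stimulation under matched conditions.

For variants, I will co-reconstitute an aa3-type oxidase and divide the NO ratio by the oxygen ratio. This controls for batch quality only, as the enzymes mostly occupy different vesicles.

A reproducible RCR near 2 would then support electrogenicity, though neither pumping nor a proton pathway. A value near 1 could mean electroneutrality or a gradient-insensitive limiting step, so I would measure membrane potential directly.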